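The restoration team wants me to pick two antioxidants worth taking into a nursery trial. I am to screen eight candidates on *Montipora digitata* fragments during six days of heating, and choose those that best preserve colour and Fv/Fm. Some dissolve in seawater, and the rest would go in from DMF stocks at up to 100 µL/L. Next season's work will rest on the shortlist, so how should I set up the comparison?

As drafted, some candidates come with a second substance that the coral may react to. DMF brings out the mesenterial filaments in this species, though that may not hold for every clone, and the threshold is probably below 100 µL/L. Colour and Fv/Fm wouldn't warn me. Like mortality and tissue loss, they show no detectable effect over 96 h at fifteen times that dose. Nobody has established that DMF changes heat tolerance or antioxidant action, but I don't want it varying across my ranking.

First, I'll try every candidate without solvent. For stubborn ones, I can stir an excess in seawater for at least 48 h at 26.5 ± 1.5 °C, settle it for an hour or more, and dilute from the central 80%. That only reaches solubility, and I can't count on it beyond log Kow 3.6. Antioxidants may also degrade during stirring, so I'll measure fresh and aged solutions and renew at least every 48 h.

Second, if any still need DMF, I'll test the smallest workable dose. Six separately housed fragments get DMF and six get seawater, on the same renewal schedule. I'll score ejection blind, present or absent, under the stereomicroscope at 96 h and again on day six to cover my whole exposure.

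Third, I'll act on the counts. A difference of one or two means repeating with more fragments. Clearly more ejection means removing DMF or rechecking at about 6 µL/L or lower. No increase lets me keep the dose, though so few fragments could hide a slight response.

Fourth, any screen using DMF gets an identical dose for all candidates, with solvent and seawater controls at both ambient and raised temperature. I'll score ejection in six fragments per group alongside the health measures.

I'll begin with solubility checks and book the heated tanks once all eight candidates can be delivered the same way.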